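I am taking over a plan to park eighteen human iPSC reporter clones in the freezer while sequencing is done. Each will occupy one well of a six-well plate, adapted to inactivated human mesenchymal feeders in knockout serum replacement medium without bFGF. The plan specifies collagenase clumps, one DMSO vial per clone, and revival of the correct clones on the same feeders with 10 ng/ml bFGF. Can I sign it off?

With one vial each, I need enough colonies from a single attempt. The steps meant to ensure that come from general practice, while these cultures live in rather particular conditions. A precaution earns its reputation in one environment, and I can't assume that it helps in another. Nor does better survival per fragment guarantee more survivors overall.

Keeping clumps divides each clone into relatively few fragments. If those recover badly, I might lose a correctly targeted clone, or blame the reporter for making it frail. The bFGF is meant as insurance, but on these feeders it lowers recovery as the dose rises.

For cells adapted this way, Accutase single cells give more colonies per vial than collagenase clumps, without ROCK inhibitor. More founders and more uniform DMSO uptake are the likely reasons. The evidence is slim, so I will first compare both harvests on matched parental wells, counting undifferentiated, alkaline phosphatase-positive colonies around day 12.

If that agrees, each clone gets 1 ml of Accutase at 37°C for about nine minutes, gentle pipetting, 4 ml of medium, straining, and five minutes at 200 × g before freezing. I will strike bFGF from the entire recovery and karyotype the revived clones, since dissociation can favour abnormal cells.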